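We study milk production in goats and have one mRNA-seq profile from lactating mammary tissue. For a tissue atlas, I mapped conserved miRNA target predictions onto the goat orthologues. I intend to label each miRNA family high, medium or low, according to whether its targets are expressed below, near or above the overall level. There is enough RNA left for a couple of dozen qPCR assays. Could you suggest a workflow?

Use two labels, "candidate active" and "no detected repression". Your medium and low classes would probably contain similarly abundant miRNAs. Once a miRNA is too scarce to repress measurably, having less of it is unlikely to lift its targets. Target sets above the overall level tend toward long, GC-poor 3′UTRs, which may help explain their position.

Keep expressed genes and families with over 50 expressed targets. Against the pool of all expressed predicted targets, run one-sided Wilcoxon and Welch tests for lower log expression. Also rank families by their count of targets below the pool's median divided by their count above it. Accept p < 0.1 for each test and a comparable number of leading ratios. Any family passing two of the three becomes a candidate.

This permissive screen rests on mouse and human evidence, so check it in goat. Spread your assays across lowered, unshifted and raised families, and compare each outer group with the unshifted one. A single overall correlation could be driven wholly by the lowered families. Compare the groups' UTR lengths and GC contents too.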